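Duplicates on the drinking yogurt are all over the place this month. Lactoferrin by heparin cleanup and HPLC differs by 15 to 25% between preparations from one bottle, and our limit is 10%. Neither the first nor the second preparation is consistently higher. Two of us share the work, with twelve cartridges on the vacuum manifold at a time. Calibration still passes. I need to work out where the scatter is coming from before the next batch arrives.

I'd suspect uneven cartridge flow first. With twelve on one manifold, some race or run dry while others clog with yogurt fines. Clarify the extracts well, then use individual stopcocks to load and elute at about 1 mL/min, keeping the beds wet.

Next comes subsampling, because lactoferrin associates with casein, which settles. Homogenise the whole bottle without foaming and weigh portions immediately. Extraction pH is the third candidate, as yogurt can overwhelm the buffer. Measure each extract and adjust to your method's value before spinning.

To separate these in a day, have each person make three extracts from one bottle and run them individually. Alongside, run one pooled, clarified extract through six cartridges, three each, and inject one eluate six times. Scatter among the repeat injections implicates the HPLC or integration, which a passing calibration doesn't exclude. Extra scatter among the pooled replicates points to cleanup, while scatter only among separate extracts points to sampling or extraction. Record operator, port and loading time, and check whether the cartridge lot or yogurt recipe changed this month.

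If it's unresolved when the batch arrives, run six cartridges at a time by gravity with half the sample load, and prepare triplicates. Make eluates up to a fixed volume and mix them well, since the first drops differ in concentration from the last.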